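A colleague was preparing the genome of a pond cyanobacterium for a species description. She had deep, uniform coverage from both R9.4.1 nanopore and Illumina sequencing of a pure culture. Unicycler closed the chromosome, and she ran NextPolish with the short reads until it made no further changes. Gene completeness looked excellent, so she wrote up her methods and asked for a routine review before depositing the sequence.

When NextPolish stops editing, dozens of errors may remain, probably in places such as repeats that short reads resolve poorly. She should return to the Unicycler assembly, run medaka once with her basecaller's model, and then run NextPolish four times. Medaka can push the error count into the thousands, but these are largely homopolymer indels that NextPolish clears, typically leaving just a few errors. Because the benefit is untested in cyanobacteria, she should compare her old and new final sequences and check each disagreement against both kinds of reads.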